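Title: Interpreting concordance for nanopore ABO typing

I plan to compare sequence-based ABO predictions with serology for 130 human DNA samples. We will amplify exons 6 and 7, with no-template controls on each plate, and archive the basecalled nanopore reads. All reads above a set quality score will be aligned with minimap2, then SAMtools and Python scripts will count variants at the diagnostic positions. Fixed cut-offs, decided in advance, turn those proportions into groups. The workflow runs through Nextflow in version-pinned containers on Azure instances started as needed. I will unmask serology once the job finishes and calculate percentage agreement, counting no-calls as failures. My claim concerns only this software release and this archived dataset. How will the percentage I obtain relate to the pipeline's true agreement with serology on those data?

Your percentage should be the true agreement itself. You are measuring all 130 samples covered by your claim, so there is no sampling error to estimate.

That would fail if the same reads could give different calls on another run or machine. However, basecalling is already finished, the software versions are pinned, no reads are randomly subsampled, and the cut-offs are fixed. Alignment and counting are effectively deterministic under those conditions. A different Azure instance may change the running time or the order of output records, but neither changes allele proportions.

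The direct reading holds: matching calls divided by 130, multiplied by 100, is that release's exact percentage agreement on that dataset.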